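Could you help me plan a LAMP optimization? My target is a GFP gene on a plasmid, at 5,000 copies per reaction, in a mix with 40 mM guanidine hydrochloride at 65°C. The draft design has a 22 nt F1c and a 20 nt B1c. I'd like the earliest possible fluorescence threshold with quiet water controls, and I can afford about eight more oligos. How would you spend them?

Buy four more FIP/BIP pairs for the same site. Remove bases from the 5′ ends so that F1c and B1c are both 18, 16, 14 or 12 nt long, leaving F2, B2, the other primers and the mix alone. Another conventional design would leave this useful range unexplored. Stems of 16-18 nt typically save about a quarter of the reaction time, while getting rid of background can take a deeper cut.

Work out each stem's own nearest-neighbor Tm, and look hardest at those of 12-17 nt that stay above 45°C. Run all four pairs and your draft pair for 90 minutes, each with triplicate positives and four water controls. Judge background by the worst control, and inspect every length, because the response depends on the set and certain lengths can be dirtier.

If none is quiet, try stems melting at 35-40°C, allowing for a marked slowdown near 10 nt. Change site if that also fails. Otherwise, take the earliest pair with minimal signal in all four controls.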